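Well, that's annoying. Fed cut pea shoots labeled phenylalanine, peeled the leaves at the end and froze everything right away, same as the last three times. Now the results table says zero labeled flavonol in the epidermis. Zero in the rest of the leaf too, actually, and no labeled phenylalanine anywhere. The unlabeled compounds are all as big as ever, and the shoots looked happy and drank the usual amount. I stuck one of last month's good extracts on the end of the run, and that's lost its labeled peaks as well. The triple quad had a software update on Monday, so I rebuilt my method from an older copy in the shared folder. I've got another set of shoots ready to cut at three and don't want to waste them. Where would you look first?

Look at the transition list in the rebuilt method. The older copy probably lacks your labeled transitions, or has them set for a different label. Last month's extract losing its labeled peaks while the unlabeled ones stay strong points squarely at the method, so your feeding was probably fine.

Open a data file from a good run, which normally stores the acquisition settings, and compare it with today's. Check both precursor and product masses. For ring-labeled 13C6 phenylalanine in positive mode, you want 172 to 126 alongside the unlabeled 166 to 120. Flavonols gain six from that label, as does the aglycone fragment. Other labels give other shifts, so copy the values that worked before.

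If the transitions are right, check their retention windows, polarity and collision energies. Then view the raw labeled traces. If the peaks are there but the table says zero, the processing method has lost its channel assignments and you only need to reprocess. If the channels were never acquired, you'll have to reinject, so get the current extracts capped and into the freezer.

Once it's corrected, inject last month's extract, followed by a dilution of your feeding solution to about 1 µM and a blank. Labeled peaks in the old extract mean you're back in business. If even the feeding solution shows nothing, run a Q1 scan on it to find the labeled precursor and take that result to whoever did the update.

I'd go ahead and cut at three. The samples can wait at minus 80 while you sort out the instrument, and nothing here suggests changing the experiment. Keep an aliquot of today's feeding solution, and save the repaired method under a dated name in your own folder.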